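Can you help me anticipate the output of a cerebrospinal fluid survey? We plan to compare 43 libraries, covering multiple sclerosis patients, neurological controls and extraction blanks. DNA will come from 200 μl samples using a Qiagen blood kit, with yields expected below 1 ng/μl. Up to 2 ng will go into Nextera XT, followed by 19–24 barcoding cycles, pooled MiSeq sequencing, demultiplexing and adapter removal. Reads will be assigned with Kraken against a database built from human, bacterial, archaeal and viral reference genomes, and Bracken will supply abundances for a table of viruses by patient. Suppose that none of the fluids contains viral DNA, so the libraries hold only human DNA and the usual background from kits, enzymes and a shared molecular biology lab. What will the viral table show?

Kraken responds to short exact sequence matches and assigns each read among the genomes it has been given. It can't tell whether a viral sequence came from a virus. With so little input and 19–24 cycles, trace DNA from reagents and the lab can make up an appreciable share of your libraries.

The main concern is plasmid DNA. Common vectors carry the cytomegalovirus immediate-early promoter, SV40 origin and polyadenylation sequences, and other viral fragments. Without vectors in your database, these reads may have a virus as their only match. Just a handful would create an entry, which is very plausible in a shared molecular biology lab. Bracken redistributes assignments without verifying them, so its threshold will remove the smallest counts while retaining recurrent errors.

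Human reads could also be miscalled. Including the human genome should capture the vast majority, although repeats and sequence missing from the reference may leave a few hits, including to herpesviruses with telomere-like repeats. Separately, reagent bacteria and any PhiX spike-in can contribute real phage sequence unrelated to the patients.

Your blanks will help, but sporadic contaminants can miss a few blanks and appear in patients by chance. Differences in human DNA content will also change the background's relative abundance, potentially mimicking a disease association.

I would expect a table with false viral entries, mostly at low counts, across patients, controls and blanks. Likely names include cytomegalovirus, SV40 and assorted phages, although the exact list depends on your lab. Add UniVec and other synthetic sequences to the database, remove human and low-complexity reads, and check candidate reads by BLAST against a broad nucleotide collection. Then map deduplicated reads to each virus. Real viral DNA should give reads scattered across the genome, whereas these vector hits will pile up on a promoter or another cloned element. Confirm any survivors by PCR outside those regions, using a fresh extraction.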